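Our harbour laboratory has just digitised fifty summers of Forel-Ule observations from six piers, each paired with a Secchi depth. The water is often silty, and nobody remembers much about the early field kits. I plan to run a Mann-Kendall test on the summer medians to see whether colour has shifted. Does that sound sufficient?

Colour readings come from matching water to whichever tubes the observer carries. With only the Forel tubes (1-11), brown water gets a plausible low number, so adding the Ule tubes (12-21) can fool Mann-Kendall into finding browning. First select samples with Secchi depths of about 2 m or less and count classes of 12 or more each summer. Treat summers with almost none as probably capped if comparable full-scale samples predict many. Drop those periods entirely, recorded kit change or not, and start your test where Ule classes become consistent.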